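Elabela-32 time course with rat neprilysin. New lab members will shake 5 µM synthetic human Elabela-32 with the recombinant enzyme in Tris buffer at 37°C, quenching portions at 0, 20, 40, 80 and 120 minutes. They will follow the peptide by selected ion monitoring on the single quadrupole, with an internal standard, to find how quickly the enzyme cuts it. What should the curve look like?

Expect the unmodified signal to fall, possibly by almost half, with no detectable cleavage. The missing peptide is oxidized but full length, so a correct curve of uncleaved peptide should stay roughly flat.

1. Scan the first and last samples across m/z 300–1200 before setting windows. This reveals oxidized chains and any fragments, which narrow windows would miss.
2. Add windows for the oxidized forms you find. Each oxygen adds 16 Da, so a 5+ ion moves up by 3.2.
3. Measure these forms in every reaction sample. The cause of the oxidation is unknown, so a tube without enzyme may not reproduce it.
4. Add the oxidized and unmodified areas, divide by the internal standard, and scale to time zero. This keeps intact chains from being scored as cut.
5. Inspect the total, because addition assumes similar signals per mole. If it drifts as oxidation grows without fragments, first try calibration with an oxidized standard.
6. Fit a proteolytic half-life only if the total falls as fragments accumulate. For a level total without fragments, enter "no detectable cleavage."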